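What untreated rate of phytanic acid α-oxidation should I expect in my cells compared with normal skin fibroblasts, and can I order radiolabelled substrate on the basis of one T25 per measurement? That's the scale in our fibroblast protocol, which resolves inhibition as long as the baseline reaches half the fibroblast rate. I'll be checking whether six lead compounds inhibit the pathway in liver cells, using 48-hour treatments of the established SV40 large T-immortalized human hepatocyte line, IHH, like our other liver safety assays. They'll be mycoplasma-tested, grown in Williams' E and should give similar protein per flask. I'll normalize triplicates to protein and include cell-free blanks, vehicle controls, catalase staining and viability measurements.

Liver is a major site of phytanic acid α-oxidation, so it is tempting to expect at least the fibroblast rate. That expectation belongs to differentiated hepatocytes, though. IHH cells proliferate under large T, and immortalized cells can retain some liver functions while losing much of others. Their usefulness in your other safety assays doesn't establish how much phytanoyl-CoA hydroxylase or downstream lyase they express. I can't give you a dependable ratio, and a baseline below half the fibroblast rate is a real risk.

Similar protein per flask removes the worry that a T25 simply holds too little material, but says nothing about activity per milligram. Mycoplasma testing and viability measurements address contamination and toxicity, while the blanks define your background. Catalase staining can show that peroxisomes are present, yet they could look normal with very little α-oxidation. Catalase even uses a different import receptor from the hydroxylase, so good puncta don't show that the latter has arrived.

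Your vehicle controls would expose a low baseline, but only after you had committed at least 21 flasks and their substrate, assuming one concentration per compound. If those controls sat near the blanks, you couldn't distinguish an inhibitor from a harmless compound. Measuring the baseline first takes only six flasks and directly answers your ordering question.

So buy the smallest practical amount of substrate now, and run three IHH T25s alongside three of normal fibroblasts, with your usual blanks. Give the IHH cells 48 hours in Williams' E with vehicle, as in the planned experiment, and compare blank-subtracted rates per milligram of protein.

If IHH reaches half the fibroblast rate, order the rest at one T25 per measurement. If it falls moderately short but is clearly above background, increase the cells per measurement enough to recover that signal and size the order accordingly. If activity is barely detectable, move this assay to primary hepatocytes. Hold the full order until you have that comparison.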